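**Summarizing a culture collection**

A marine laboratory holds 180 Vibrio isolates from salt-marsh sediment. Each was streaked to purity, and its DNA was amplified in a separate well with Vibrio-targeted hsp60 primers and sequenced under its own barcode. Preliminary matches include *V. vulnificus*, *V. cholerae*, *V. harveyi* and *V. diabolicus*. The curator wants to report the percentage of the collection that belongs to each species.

When DNA from a mixed community is amplified in one tube, hsp60 read shares can misrepresent cell shares. *V. vulnificus* and *V. cholerae* are then likely to be overrepresented, possibly because of primer affinity and because they carry the gene on both chromosomes. Here, however, every isolate has its own reaction and barcode. The sequence supplies only a name, and an isolate counts once however well it amplifies. An ordinary tally is therefore correct.

1. Prepare a reference of genome-derived hsp60 sequences trimmed to the amplicon. Include both copies where a species has two, so that either leads to the right name.
2. Separate the reads by barcode, remove those of poor quality, and inspect the negative controls for contamination.
3. Compare each isolate's main sequences with the reference. A threshold of 90% identity is a reasonable first screen against other genera, but a species assignment needs a close match that is clearly better than the alternatives.
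4. Give each isolate one identity. Two sequences matching the two copies of a single species still represent one isolate. If a barcode contains substantial numbers of reads from different species, restreak the culture and sequence it again.
5. Repeat failed reactions, and list any isolates that remain unidentified as a category of their own so that they stay in the total.
6. Calculate each percentage as 100 × (isolates assigned to the species) / 180, and report the count beside it.

No mixtures of counted cells or efficiency factors are required. Halving the *V. vulnificus* or *V. cholerae* counts would introduce an error, since a second gene copy does not put a second isolate in the freezer.

The curator should present the result as the composition of the collection. Culture conditions and colony picking determined which organisms entered it, so the percentages need not match those in the marsh.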